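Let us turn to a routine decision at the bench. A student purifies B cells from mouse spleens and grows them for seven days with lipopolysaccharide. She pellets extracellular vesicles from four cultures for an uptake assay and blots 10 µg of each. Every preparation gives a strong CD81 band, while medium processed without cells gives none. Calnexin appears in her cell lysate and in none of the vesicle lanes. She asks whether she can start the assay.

Yes, she can. Recall when CD81 lets us down: after a week in IL-4 alone, mouse B cells release vesicles in which a blot reliably finds CD9 but may miss CD81 and CD63. For those cultures we would choose CD9. Her cells, however, received lipopolysaccharide, and with that stimulus CD81 is strong and is a suitable marker. So we read her blot in the ordinary way. The marker exceeds the medium control, and the debris check is clean. She should accept all four preparations without spending more material on CD9.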